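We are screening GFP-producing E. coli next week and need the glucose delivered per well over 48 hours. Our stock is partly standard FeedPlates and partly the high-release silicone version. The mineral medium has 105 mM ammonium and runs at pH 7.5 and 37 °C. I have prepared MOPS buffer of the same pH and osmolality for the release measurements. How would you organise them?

Replace the buffer with your complete, cell-free medium and calibrate both plate types separately. Standard plates deliver about half as much measurable glucose once ammonium reaches roughly 20 mM, beyond which the decline stops. A glucose–ammonia reaction in the matrix is suspected but unproven. Your buffer would therefore double their estimated feed. The high-release version scarcely responds to ammonium, pH or osmolality, so no shared correction works.

Harvest three wells per time point, weigh for evaporation, and regress glucose mass on time before saturation, keeping each plate's own intercept for its initial burst.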